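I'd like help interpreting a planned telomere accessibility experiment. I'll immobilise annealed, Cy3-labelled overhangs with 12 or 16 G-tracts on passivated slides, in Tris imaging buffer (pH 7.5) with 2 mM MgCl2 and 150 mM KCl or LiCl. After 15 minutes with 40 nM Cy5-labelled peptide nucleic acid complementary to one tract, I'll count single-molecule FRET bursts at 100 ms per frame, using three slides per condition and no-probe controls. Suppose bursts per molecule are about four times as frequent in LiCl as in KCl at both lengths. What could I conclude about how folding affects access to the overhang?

Let's begin with what produces a burst: a tract has to be exposed long enough for the probe to pair with it. Potassium stabilises telomeric quadruplexes strongly and lithium does so poorly, so we expect more available tracts in lithium.

Could the salt swap change binding without any change in folding? To explain our result, it would have to alter detected binding to an already exposed tract about fourfold. Both salts are monovalent and at 150 mM, with the same magnesium, so screening is nearly the same. The peptide nucleic acid backbone is also uncharged, making its pairing fairly insensitive to salt. We might get a modest ion-specific effect, but fourfold is implausible, whereas the difference in quadruplex stability is large.

We should also ask whether we see events equally well. An unfolded overhang tends to be more extended, so some binding far from Cy3 could give too little FRET to count. That would mainly lose events in lithium, as would overlapping bursts at higher binding rates. Both would tend to shrink the difference we see, so they are poor explanations for it.

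We can therefore reasonably conclude that potassium-stabilised folding protects the overhang, reducing detectable probe binding about fourfold relative to lithium at both 12 and 16 tracts. The remaining bursts in potassium are consistent with tracts left outside quadruplexes or exposed by transient opening. The ratio measures relative accessibility, so we shouldn't translate it into exactly three quarters of the tracts being folded, particularly as lithium need not leave everything fully open. A single-site strand that cannot fold, measured in both salts, would quantify any small direct ion effect, but the interpretation is sound as it stands.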